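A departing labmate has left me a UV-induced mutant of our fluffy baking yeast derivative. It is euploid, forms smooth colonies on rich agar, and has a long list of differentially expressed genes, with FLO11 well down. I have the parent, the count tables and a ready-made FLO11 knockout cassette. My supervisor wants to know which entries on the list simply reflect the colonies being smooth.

I should estimate the shape effect from a smooth mutant that keeps FLO11 on, starting with cis3Δ. The ready-made cassette is tempting, but removing FLO11 provokes a broad response that reaches its own regulators, TEC1 and MGA1. Our mutant could share that response through low Flo11, and I'd wrongly blame its shape.

I'll make both deletions in the parent, two independent isolates apiece, with flo11Δ serving to probe Flo11 loss. All will be grown and sequenced with the parent and UV mutant. I can't assume cis3Δ works in a baking strain, given how narrow the evidence is. It must go smooth and retain most FLO11 expression, or I'll try another structural gene.

Using log2 fold changes from the parent, I'll plot each deletion against the UV mutant and compare the biggest responses. Whichever equally smooth strain changes least provides the morphology estimate, which may be tiny. Only changes of similar magnitude throughout qualify as shape candidates. Matches confined to flo11Δ suggest reduced Flo11, which I could test by restoring FLO11 expression in the mutant.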